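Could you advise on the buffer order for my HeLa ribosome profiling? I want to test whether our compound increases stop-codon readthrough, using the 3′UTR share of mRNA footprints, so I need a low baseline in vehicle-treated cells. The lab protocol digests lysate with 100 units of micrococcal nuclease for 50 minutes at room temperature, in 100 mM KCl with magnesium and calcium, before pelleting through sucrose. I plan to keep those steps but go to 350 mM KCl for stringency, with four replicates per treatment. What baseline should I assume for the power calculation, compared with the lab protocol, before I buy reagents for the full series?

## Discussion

The case for 350 mM KCl is that salt strips RNA-binding proteins and destabilizes vacant ribosomes, which might remove 3′UTR fragments unrelated to translation. Elongating ribosomes should largely tolerate that concentration with magnesium present, so losing genuine footprints is a lesser concern.

However, the salt would also be present during digestion, and micrococcal nuclease is less active at high ionic strength. Calcium is supplied, but the enzyme amount and time remain those chosen for 100 mM KCl. Digestion is therefore likely to be less complete. Stretches of 3′UTR could remain attached to ribosomes or within large RNA-protein complexes and pass through the sucrose. Pelleting does not isolate monosomes specifically, and size selection cannot exclude unrelated fragments that happen to be footprint length. Meanwhile, fewer coding footprints would be trimmed into the selected size range. Both effects could increase the 3′UTR share, although labs have reported mixed results on whether high salt does so.

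Since true readthrough is normally rare, even modest contamination could dominate the vehicle signal. The weak reading-frame information from this nuclease would make it difficult to remove computationally, and four replicates would not correct a systematic background.

The expectation should thus be a higher baseline at 350 mM than under the lab protocol, possibly severalfold higher. Confidence in the direction is moderate, and the size cannot be predicted well enough for a power calculation. The better plan is to order the 100 mM KCl digestion buffer and assume the vehicle baseline already obtained with that protocol, with no allowance for improvement from stringency. Before buying for the full series, sequence a small set of vehicle replicates under those conditions, and use their measured 3′UTR share and variance to decide whether four replicates per treatment will suffice.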